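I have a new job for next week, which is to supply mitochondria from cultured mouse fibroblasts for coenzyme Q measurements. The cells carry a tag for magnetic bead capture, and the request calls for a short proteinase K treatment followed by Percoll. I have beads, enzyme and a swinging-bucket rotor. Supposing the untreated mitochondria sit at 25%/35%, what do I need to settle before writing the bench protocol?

The natural first move is to collect where untreated mitochondria sit, or slightly higher since I am stripping protein off. But banding follows mass per volume, and losing material doesn't guarantee a lower density. Bead-purified Acanthamoeba mitochondria go down a step after brief proteinase K, from 25%/35% to 35%/50%, and their two membranes still look intact by electron microscopy. That isn't established for fibroblasts, so I need a trial run that would catch either outcome.

First, I'll pour two gradients, each with 2 mL of 50% Percoll as a floor, 2 mL of 35% in the middle and 4 mL of 25% on top, all at 0.28 M final sucrose. I must keep that floor, because it gives a denser band somewhere to stop.

Then I'll wash the inhibitors out of one bead preparation and halve it. Both halves will spend 10 minutes at about 20 °C, one with proteinase K and one without. There is no established dose for producing the shift, so I'll test the dose I mean to use for the real samples.

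Both then get chilled, brought to 0.5 mM PMSF and diluted with two volumes of cold isotonic buffer with inhibitors and 1 mg/mL BSA. I'll pellet them at 12,000 g for 6 minutes, ease them back into suspension, load them, and give them an hour in the swinging buckets at about 42,000 g and 4 °C.

Before touching a pipette, I'll find the main band in each tube. I'll take about 2 mL from each interface, keeping all four fractions apart, and assay the matrix enzyme citrate synthase. I won't call anything damaged or pure from its height.

If the digested half's activity lies mostly at 35%/50%, that goes in the protocol. If it stays at 25%/35%, I'll collect there.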